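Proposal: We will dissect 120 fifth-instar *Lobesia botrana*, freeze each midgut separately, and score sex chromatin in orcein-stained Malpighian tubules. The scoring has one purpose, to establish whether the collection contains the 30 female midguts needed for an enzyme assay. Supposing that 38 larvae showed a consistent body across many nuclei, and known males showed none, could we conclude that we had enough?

Review: This plan relies on a marker whose visibility changes with age, and such markers can leave true carriers unrecognised. Here the W body, clear in third-instar females, is tiny or absent in the large nuclei of fifth instars. Some of the 82 negatives could well be female, and a sex ratio would call for younger larvae or a look at the gonads.

For that to mislead anyone, however, a conclusion must rest on the negatives being male. Yours rests entirely on the positives. The collection would hold at least 38 females, and every one overlooked would only raise a total that already exceeds 30.

So yes, you could conclude that you had enough, and you would know which tubes to use. Score the larvae as proposed, and take the 30 midguts from those with a consistent body.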